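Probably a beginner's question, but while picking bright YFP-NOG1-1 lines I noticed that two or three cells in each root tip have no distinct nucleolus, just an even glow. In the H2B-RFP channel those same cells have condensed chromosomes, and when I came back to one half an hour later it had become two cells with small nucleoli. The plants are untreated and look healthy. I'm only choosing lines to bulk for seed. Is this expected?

Yes, those cells are simply dividing. The nucleolus disassembles early in mitosis, releasing proteins such as NOG1 into an even glow, then reforms as small nucleoli in the daughters. Two or three per root tip is normal, so go ahead and bulk.

When choosing lines:

- Favour clear nucleolar signal in non-dividing cells and normal root growth. Include a moderately bright line, since the brightest can silence in later generations.
- Prefer roughly 3:1 marker segregation in the T2, which suggests a single insertion locus.
- Keep at least three independent lines, and harvest each plant separately so you can identify homozygous families.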